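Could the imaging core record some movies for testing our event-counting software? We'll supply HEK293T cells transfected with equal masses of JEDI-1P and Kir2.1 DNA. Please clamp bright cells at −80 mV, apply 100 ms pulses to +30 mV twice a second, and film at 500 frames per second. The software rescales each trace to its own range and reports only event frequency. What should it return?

Missing events between frames would be the usual fear, but you have fifty frames per pulse. We also considered the second protein in the sensor's membrane, since such a partner can change a reporter's sensitivity. Kir2.1 does so to ASAP-type indicators, probably by contact, and needs no conduction to suppress them. Even under clamp, expect JEDI-1P's full response to be 15–30% smaller, with a more positive midpoint.

That misleads people who compare response sizes or borrow a calibration to read millivolts. Your output depends only on how often the signal dips. A 110 mV pulse will still give a clear dip, the rescaling removes its size, and the amplifier fixes its timing.

Working software should return 2 Hz. Send the cells as described, and we'll run your protocol unchanged.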